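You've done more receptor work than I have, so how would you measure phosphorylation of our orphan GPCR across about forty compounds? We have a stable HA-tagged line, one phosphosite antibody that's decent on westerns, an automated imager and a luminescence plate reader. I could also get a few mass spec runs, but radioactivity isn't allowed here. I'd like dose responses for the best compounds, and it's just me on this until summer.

I'd turn your antibody into a 96-well sandwich assay, capturing the receptor by its HA tag and reading phosphorylation by chemiluminescence. It measures what you want directly, and one person can screen forty compounds in duplicate on two plates.

First find a positive control by western, since an orphan doesn't come with one. Try 100 nM PMA, 50 nM calyculin A, GRK overexpression or your likeliest compounds, and compare 5, 15 and 30 minutes. Check that the band is lost with lambda phosphatase and absent from parental cells.

For the screen, serum-starve for two hours and treat at 10 micromolar, keeping DMSO at 0.1%. Lyse cold in buffer containing 1% NP-40, 0.5% deoxycholate and protease and phosphatase inhibitors. Transfer cleared lysate to white plates coated with anti-HA at 2 to 4 micrograms per ml, from a different species than your phospho antibody. Detect with that antibody at about 1:500 and a cross-adsorbed HRP secondary. Measure total receptor in parallel wells with a non-competing antibody if you have one, or check hits by HA blot. Aim for a threefold window and a Z-prime near 0.5. If the signal is weak, anti-HA magnetic beads capture more receptor.

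Take the best five or so into eight-point, half-log curves on three separate days, and confirm them by western, since associated phosphoproteins can contribute signal. Keep decreases too, as these could be inverse agonists.

Give development three weeks. If it stalls, forty compounds is only about four gels per replicate. Heat those samples at 37 to 50°C, because boiling aggregates GPCRs. The imager is simpler if the antibody stains cleanly against parental cells, so that deserves one trial plate. Luminescent arrestin recruitment gives easy curves and doesn't depend on one site, but it is indirect and needs new constructs.

Spend the mass spec runs on vehicle versus your best two compounds, to see whether your site represents the response. If nothing moves it early on, use one sooner.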